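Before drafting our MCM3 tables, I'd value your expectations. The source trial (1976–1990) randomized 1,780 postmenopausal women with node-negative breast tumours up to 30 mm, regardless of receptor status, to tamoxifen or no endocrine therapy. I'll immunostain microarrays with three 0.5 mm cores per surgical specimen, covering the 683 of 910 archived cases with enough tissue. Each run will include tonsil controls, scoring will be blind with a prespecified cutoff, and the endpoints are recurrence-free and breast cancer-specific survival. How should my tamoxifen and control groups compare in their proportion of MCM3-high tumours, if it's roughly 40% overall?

My first thought is about 40% in each arm. The tumours were removed before any tamoxifen was given, and allocation was random, so treatment can neither have changed MCM3 nor been chosen because of it.

What gives me pause is that you're staining only 683 of 1,780 patients, or about 38% of the trial. Needing enough tissue probably favours larger tumours, which may be more proliferative and more often MCM3-high. Could that separate the arms? It would have to select differently in each, with blocks kept or used up according to both allocation and something related to MCM3. But the amount of tumour was settled at surgery, and nothing you describe links archiving or coring to allocation. A tilt towards larger tumours would move both arms together, and it's already included in your overall 40%. With blind scoring and a fixed cutoff, the readout shouldn't favour either arm.

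That leaves chance. Assuming roughly 340 women per arm, the standard error of the difference is a little under four percentage points. A split such as 38% against 42% would be entirely ordinary, and the gap should fall within about seven points 95% of the time.

So the first reading holds. Draft the baseline table expecting about 40% MCM3-high in both groups, or roughly 135 high and 205 low tumours in each.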